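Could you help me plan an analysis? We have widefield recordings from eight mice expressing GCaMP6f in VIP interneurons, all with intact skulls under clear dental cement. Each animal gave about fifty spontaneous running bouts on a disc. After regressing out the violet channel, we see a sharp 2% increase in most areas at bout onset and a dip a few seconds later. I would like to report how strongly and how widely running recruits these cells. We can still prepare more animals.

Use those extra animals as GFP controls, because your conclusion depends on them more than on any analysis choice. Through cleared skull, changes in light absorption by blood can produce a sharp increase and later dip without any calcium sensor, and 2% is within their range. Violet regression may leave this behind, since absorption and penetration depend on wavelength.

1. Express calcium-insensitive GFP in VIP cells. Keep the cement, skull preparation, optics and disc the same, and repeat any drug treatment.

2. Process both groups identically, including the regression. Calculate ΔF/F = (F − F0)/F0, taking F0 from the stillness before each bout.

3. Align to onset and compare each area using bouts of similar speed. Choose an early window for the peak and a late one for the dip.

4. Inspect the corrected GFP traces in both windows. Any departure from flat estimates the artifact left in your data. If you tune the correction on GFP mice, test it on others that you held out.

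5. Calculate GCaMP minus GFP for each area, with intervals from resampling mice and then bouts within mice. Brightness and background differ between groups, so treat this as approximate and report recruitment only where the excess is clear.

6. If possible, prepare further mice of both kinds with glass replacing the dorsal skull. Expect the fast artifact to be largely gone and the slow decline to stay.

7. Favor contrasts between conditions with matched movement, which should share much of the artifact, and confirm your key area with two-photon imaging of VIP somata.

The evidence against violet correction is narrow, and yours is reasonable to keep if it flattens the controls. Until you know, describe the fluorescence change and state that its neural share is unresolved.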